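An electrophysiologist would naturally expect the G42 mouse line, which marks fast-spiking neurons in neocortex, to do so throughout the brain. In piriform cortex, however, it marks slower cells with broad spikes, so borrowed expectations overstate their firing rate.

Microbiome analysts meet something similar. In short bowel syndrome, several genes taken to indicate bile acid conversion appear even when the products are nearly absent, probably because other bacteria carry similar genes. Both identifiers pick up something else once moved to new surroundings. Please consider this when booking imaging.

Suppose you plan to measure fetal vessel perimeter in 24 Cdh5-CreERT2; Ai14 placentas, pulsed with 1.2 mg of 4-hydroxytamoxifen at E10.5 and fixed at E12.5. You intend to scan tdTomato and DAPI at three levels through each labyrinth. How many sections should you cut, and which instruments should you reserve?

That schedule trusts tdTomato as others trust G42 or the bile genes, and the labyrinth is your new territory. Besides fetal endothelium and about 70% of hematopoietic progenitors, the pulse labels sinusoidal giant cells and MCT1-positive syncytiotrophoblast I, probably through trophoblast Cdh5 expression. MCT4-positive layer II remains dark. Your scans would add the borders of maternal blood spaces to fetal perimeter, however many placentas you included.

Cut adjacent pairs, making 144 sections. Stain one of each pair for Endomucin or CD34 and measure perimeter from that. Stain its partner for tdTomato, MCT1 and MCT4, and reserve confocal time to distinguish the two labeled compartments on either side of layer II.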